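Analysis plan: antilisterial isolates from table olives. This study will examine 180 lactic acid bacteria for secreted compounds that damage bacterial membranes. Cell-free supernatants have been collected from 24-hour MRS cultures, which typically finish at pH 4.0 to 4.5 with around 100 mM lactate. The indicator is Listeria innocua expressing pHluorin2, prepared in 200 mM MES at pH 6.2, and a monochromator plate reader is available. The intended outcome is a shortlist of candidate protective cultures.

Sample preparation. Supernatants will be neutralized with NaOH before testing, with a target of pH 6.2 and a screening tolerance of 5.5 to 6.5. Buffer alone is an insufficient safeguard, since samples of this composition can reduce fluorescence and eliminate both excitation maxima after 1:1 mixing. The 400/480 ratio may then produce missed producers as well as spurious hits. Lactate at this concentration also kills the indicator at pH 4, while sparing it at pH 6.

Exposure. Equal volumes of sample and indicator will be incubated for 30 minutes. Each plate will carry sterile MRS, a 10 µg/mL nisin control, and neutralized producer and non-producer supernatants. Fluorescence at 520 nm will be acquired at excitation wavelengths of 400, 440 and 480 nm.

Validity. Before any classification, we will compute a = (F400 − 2×F440 + F480)/3200 for all wells. Permeabilization at assay pH preserves both maxima, so interpretable wells must have a > 0. A control-like ratio grants no exemption. Wells that fail will be recorded as invalid, checked for pH and assayed again. Low signals or values of a near zero will prompt a full excitation scan for comparison with controls.

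Primary outcome. Valid readings will be expressed as percent intact = 100 × (R − Rnisin)/(RMRS − Rnisin), where R = F400/F480. A value no greater than 50% defines a provisional hit.

Secondary outcome. Wells will then receive an equal volume of rich broth. The change in absorbance at 600 nm over four hours, relative to untreated and antibiotic controls, will identify inhibitors that spare the membrane.

Confirmation. Shortlisting requires a repeat hit with fresh supernatant at exactly pH 6.2. Some provisional hits are expected to drop out, possibly through residual acidity.

Limitations. The cause and prevalence of spectral collapse remain uncertain, so control supernatants will be scanned with the indicator both before and after adjustment. Negative findings will be restricted to this indicator, dose and growth regime.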